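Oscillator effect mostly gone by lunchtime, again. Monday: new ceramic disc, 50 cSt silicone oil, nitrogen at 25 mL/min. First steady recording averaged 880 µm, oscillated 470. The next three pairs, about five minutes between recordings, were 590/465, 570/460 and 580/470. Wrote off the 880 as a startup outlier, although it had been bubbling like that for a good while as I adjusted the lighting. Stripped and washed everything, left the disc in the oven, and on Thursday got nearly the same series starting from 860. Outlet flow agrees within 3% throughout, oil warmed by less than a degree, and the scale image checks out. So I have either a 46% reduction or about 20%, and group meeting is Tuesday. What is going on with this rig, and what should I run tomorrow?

My best bet is that the first oscillated run conditions the disc, and the benefit carries over into your later steady runs. Your oscillated size stays at 460 to 470 µm, so only the baseline is moving. Keep the 880, since it was stable and you reproduced it.

Each reverse pulse probably draws oil into the pores, wetting and narrowing them. In viscous liquids this can last half an hour or possibly until the disc is dried, which fits both five minutes being too short and the wash and oven resetting it. Less likely, the disc simply changes with time in the oil, which a longer presoak would fix.

Tomorrow, start with a washed, dried disc, and tune the oscillator only with the cell isolated. At each step, film the disc's face and note the pressure beneath it, if you have a gauge.

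1. Run steady at 25 mL/min, avoiding any startup surge, for an hour or clearly longer than Monday's wait. Record every ten minutes. These are all your baseline recordings. A fall towards 580 without oscillation points to soaking.

2. Oscillate at matched outlet flow, let size settle and make all your oscillated recordings. Then record steady flow for an hour, as a separate condition labelled by time since switching. A drop to about 580 shows carryover.

3. Stop the gas, vent the line and leave the disc submerged for 30 minutes, then restart gently. Trust this as a reset only if both the mean and histogram match step 1. Otherwise, use the wash and oven, or a spare disc, before each repeat.

4. From the reset state, run three to five times your normal steady flow for a minute, within the rig's pressure rating, then return to 25 mL/min. If that also gives 580, with more active sites, a plain purge can do the conditioning.

If time is short, do the first two. Also check that your valves restore the original steady flow path.

On Tuesday, plot both series in run order and give about 46% as the reduction against a never-oscillated disc. Show the apparent carryover, about 34%, separately. The 20% compares against a disc already changed by oscillation, so it understates the oscillator's effect.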